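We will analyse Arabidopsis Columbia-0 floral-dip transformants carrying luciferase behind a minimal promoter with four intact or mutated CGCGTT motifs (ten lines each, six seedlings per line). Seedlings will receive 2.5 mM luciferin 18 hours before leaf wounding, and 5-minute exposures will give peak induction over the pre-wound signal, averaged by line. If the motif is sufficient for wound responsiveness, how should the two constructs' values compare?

Your readout divides each seedling's peak by its own starting signal, so the question is what could change that ratio apart from the motif.

Insertion sites can alter expression considerably, and an occasional insert may land near a wound-responsive enhancer. However, constant differences in brightness largely cancel in the ratio. To create a false construct effect, wound-responsive insertions would have to cluster among your ten intact lines and spare the ten mutant lines. That is unlikely with independent transformants, so expect scatter and perhaps a silent line or an outlier.

The luciferin treatment also does more than supply substrate. Spraying or wetting can stimulate a stress element, and luciferase accumulated beforehand gives an initial burst of light. Your 18-hour wait should let both largely subside, leaving too little to hide a substantial wound response.

Wounding itself could admit more luciferin or oxygen and brighten existing enzyme locally. After overnight substrate uptake this should be modest, and it would affect both constructs. It could lift the mutant ratio somewhat above one, but would not selectively produce a large rise in the intact lines.

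If the motif is sufficient, your intact lines should show clearly greater average peak induction, plausibly severalfold as a rough expectation, while the mutant lines stay near one. Compare the ten line means per construct, bearing in mind that ratios will be noisy where the starting signal approaches camera background. That result would support sufficiency of the four-copy motif in this minimal-promoter context.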